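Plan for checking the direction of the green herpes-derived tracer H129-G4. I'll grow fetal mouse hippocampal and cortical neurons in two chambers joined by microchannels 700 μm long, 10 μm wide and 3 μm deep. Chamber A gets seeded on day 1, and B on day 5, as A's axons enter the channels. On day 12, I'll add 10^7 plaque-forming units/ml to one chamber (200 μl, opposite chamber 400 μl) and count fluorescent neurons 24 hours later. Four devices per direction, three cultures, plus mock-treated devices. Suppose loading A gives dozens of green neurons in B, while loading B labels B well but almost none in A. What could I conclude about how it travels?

I could conclude that H129-G4 travels predominantly anterogradely in these cultures and passes to downstream neurons, with little retrograde labelling within 24 hours.

Seeding A first means that the channels are occupied mainly by axons running from A to B. Loading A exposes their cell bodies, so green neurons in B indicate transport down those axons and transfer to a second cell. Loading B exposes their terminals, so efficient retrograde transport would have lit up cell bodies in A. The strong local labelling in B shows that the tracer was active in that arm.

Could free tracer simply have crossed through the channels? The unloaded chamber holds twice the volume, so its higher fluid level drives flow towards the loaded side. A virion diffuses at only a few square micrometres per second, roughly, and would need on the order of a day to cover 700 μm even in still fluid. Against that flow, passage is negligible. The reverse experiment checks this too, since diffusion or poor seals should carry tracer from B to A as well, yet A stays almost dark. Leakage doesn't explain a consistent asymmetry across devices from three cultures.

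I'll report green neurons per device for each direction, grouped by culture and alongside the mocks, and describe the result as strongly anterograde transneuronal spread at this dose and time.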